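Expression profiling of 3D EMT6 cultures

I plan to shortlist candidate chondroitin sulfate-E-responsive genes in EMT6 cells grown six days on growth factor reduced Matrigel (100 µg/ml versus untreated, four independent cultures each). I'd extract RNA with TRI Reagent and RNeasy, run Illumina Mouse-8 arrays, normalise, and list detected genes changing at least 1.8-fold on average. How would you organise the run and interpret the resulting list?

Let's follow the material from well to array, looking for anything besides the biology that differs between the groups. Only treated wells contain CS-E, a sulfated polyanion that could accompany RNA and inhibit reverse transcription, as heparin can. To create false hits, enough would have to survive medium removal, washing, extraction and the column to distort particular transcripts nearly twofold after normalisation. That seems unlikely, and we would expect a warning in the form of lower yields or shorter cRNA in the treated samples.

We should also consider what six days does. If CS-E changes colony size or shape, it may alter proliferation and oxygen supply, and those can easily move genes 1.8-fold. Such genes are still responsive to treatment, so they belong on a candidate list, although we cannot call them direct targets.

Finally, ratios near background are unstable. We can handle that by requiring detection in at least three of the four cultures of either group, which also retains genes that switch on or off.

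So we can go ahead as planned. We grow four treated and untreated pairs, harvest at the same interval after feeding, rinse, and lyse directly in the gel with ample TRI Reagent. We check RNA integrity, label equal inputs in one batch, and compare cRNA yield and size. All eight samples fit on one Mouse-8 chip, with treatments interspersed. After log transformation and quantile normalisation, we check sample clustering and apply the cutoff, about 0.85 in log2 units, ranking hits by consistency across pairs and a moderated test. We read the result as a shortlist of direct and indirect responses to six days of CS-E, look for shared pathways, and confirm the best candidates by RT-qPCR in fresh cultures. A 6 to 24 hour exposure would then show which respond before morphology changes.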